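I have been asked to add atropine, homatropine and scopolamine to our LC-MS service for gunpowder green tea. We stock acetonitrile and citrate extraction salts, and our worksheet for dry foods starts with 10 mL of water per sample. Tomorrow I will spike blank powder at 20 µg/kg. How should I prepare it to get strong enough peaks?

Leave out the water, because it can cost you much of your signal. Citrate holds the pH near 5, where these alkaloids are charged, so they probably remain in the discarded aqueous layer. Shake 2.5 g of spiked powder in 20 mL of acetonitrile alone for about 30 minutes before adding salts. Support for this is still thin, so prepare wetted portions alongside, keeping the acetonitrile volume equal. Compare raw peak areas, since internal standard correction hides losses, and adopt wetting only if those areas justify it.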